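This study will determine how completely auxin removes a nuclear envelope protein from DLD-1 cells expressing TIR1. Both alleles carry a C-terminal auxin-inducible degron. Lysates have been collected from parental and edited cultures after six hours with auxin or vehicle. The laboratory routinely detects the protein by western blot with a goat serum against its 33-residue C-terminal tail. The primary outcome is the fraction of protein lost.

**Antibody qualification.** No lane will be scored as depleted until the antibody has detected the fusion in vehicle-treated edited cells, at the native apparent mass plus the tag. A serum against a short tail can lose all binding when that end is extended, even with the full immunogen present and denatured. Because the frequency of this failure is unknown, replicate blots of all lysates will be probed with the goat serum and an antibody against an internal region.

**Decision rule.** Either antibody may be used if it detects the fusion. If only the internal antibody does, the goat serum will serve solely to detect residual native protein. If neither does, we will report unconfirmed expression and give no depletion estimate.

**Estimation.** The fraction lost will be 1 − (auxin signal / vehicle signal) in edited cells, after normalisation to total protein and within the linear range. Serial dilutions of vehicle-treated edited lysate will define the detection limit. Smaller bands will be reported separately, since cleavage could release part of the protein from degron control.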